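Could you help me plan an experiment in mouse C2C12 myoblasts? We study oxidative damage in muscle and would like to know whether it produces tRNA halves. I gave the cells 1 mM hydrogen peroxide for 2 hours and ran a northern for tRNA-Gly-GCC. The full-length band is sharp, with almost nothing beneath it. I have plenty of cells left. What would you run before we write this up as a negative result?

The amount of tRNA halves on a blot reflects both RNase release from the inhibitor RNH1 and oxidative inhibition of RTCB, the ligase that probably repairs the nicks. In human U2OS cells, peroxide inhibits RTCB without detectably freeing the RNases, so your empty lane cannot rule out a role for oxidation. Arsenite only frees the RNases, and N-acetylcysteine (NAC) fails to block it. Menadione does both and is blocked by NAC.

Reports from different groups conflict, and myoblasts may behave differently, so treat this as a pilot.

1. Start at 100 µM menadione for 2 hours, then titrate dose and time.
2. Include vehicle, 5 mM NAC, and menadione with NAC, which should remove the induced halves.
3. Probe for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, plus mouse precursor tRNA-Tyr fragments, which signal stalled RTCB.
4. If you see only precursor fragments, suspect that the RNases remain bound. If you see only modest halves, suspect that RTCB still works.
5. Repeat any rescue with a non-thiol antioxidant, as NAC can react with menadione directly.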